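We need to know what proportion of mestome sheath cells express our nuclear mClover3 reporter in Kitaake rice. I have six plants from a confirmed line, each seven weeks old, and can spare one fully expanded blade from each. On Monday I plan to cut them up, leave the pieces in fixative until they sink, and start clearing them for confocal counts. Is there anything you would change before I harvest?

Yes, scrape the blades and fix them for a full three hours. Sinking does not show that fixation is complete, and underfixed mClover3 fades in ClearSee, which would push your proportion too low. The 1.5 hours that works for tdTomato, mTurquoise2 or mKOκ is too short here. Switching to mNeonGreen would be worse, as neither scraping nor overnight fixation retains it well.

1. Draw a sharp razor along the wetted adaxial face two or three times, leaving the sheath undamaged.
2. Slice 5 mm pieces straight into fresh 4% formaldehyde with 0.1% Silwet L-77.
3. Run the entire fixation under vacuum at room temperature, with five release cycles up front and another every 15 minutes.
4. After two one-minute rinses in phosphate-buffered saline, shake gently in ClearSee for up to four weeks, refreshing it every one to three days.

The evidence is only qualitative, so try one blade first. Photograph scraped pieces while living, after fixation and after clearing, without changing settings or depth, and include wild type for background. Harvest the other five once you know that shallow nuclei stay bright.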